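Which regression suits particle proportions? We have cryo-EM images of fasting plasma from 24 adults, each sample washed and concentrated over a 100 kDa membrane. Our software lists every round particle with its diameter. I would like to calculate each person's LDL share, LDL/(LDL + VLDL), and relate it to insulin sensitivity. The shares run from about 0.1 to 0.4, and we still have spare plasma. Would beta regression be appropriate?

Your LDL shares are all below one half, although LDL normally far outnumbers VLDL in fasting plasma. That points to the 100 kDa preparation. Washing leaves immunoglobulins, fibrinogen and some albumin, whose overlapping images conceal LDL much more than the larger VLDL. Your share therefore partly measures visibility, and donor differences in protein or ice thickness could create or erase an association. No choice of regression repairs that.

Send the spare plasma for NMR lipoprotein analysis, calculate the share from those particle concentrations, and then fit your model. Keep the micrographs for describing VLDL, checking the software against manual annotations and marking 18–25 nm picks as putative.

Do not recount after a 35 nm size exclusion column. The images will be cleaner, but the column depletes the LDL in your numerator. Even clean grid counts can be distorted by adhesion to carbon.

The evidence for masking is only qualitative, so there is no established multiplier for your existing counts. You can gauge the effect by imaging purified LDL in buffer alongside an equal amount added to your washed plasma.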